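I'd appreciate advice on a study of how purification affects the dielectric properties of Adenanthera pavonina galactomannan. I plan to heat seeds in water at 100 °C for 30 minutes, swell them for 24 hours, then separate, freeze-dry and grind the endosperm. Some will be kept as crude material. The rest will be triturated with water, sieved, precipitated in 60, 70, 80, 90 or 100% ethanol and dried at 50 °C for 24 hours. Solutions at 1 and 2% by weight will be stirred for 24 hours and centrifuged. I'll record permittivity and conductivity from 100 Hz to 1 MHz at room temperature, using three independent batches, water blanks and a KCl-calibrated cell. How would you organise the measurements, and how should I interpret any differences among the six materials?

Galactomannan is essentially neutral, so conductivity will mainly track residual salts and charged proteins. Could purification also modify the polymer? Ethanol and drying at 50 °C are too mild to break glycosidic bonds appreciably, especially in material already boiled, so interpret differences as changes in purity and in which chains precipitate and redissolve.

Split each batch into all six materials and measure both concentrations in random order at one controlled temperature, with blanks and KCl checks each session. Determine dissolved solids after centrifugation, and compare materials within batches. Lower conductivity per gram dissolved indicates better removal of ions. Large low-frequency permittivity mostly reflects electrode polarisation, so compare permittivity at the high-frequency end.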